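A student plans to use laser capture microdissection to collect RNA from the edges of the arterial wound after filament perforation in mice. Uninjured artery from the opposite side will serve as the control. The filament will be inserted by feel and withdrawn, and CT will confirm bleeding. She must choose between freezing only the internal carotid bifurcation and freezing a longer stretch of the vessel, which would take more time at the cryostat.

**1. Do resistance and a positive CT scan show that the wound is at the bifurcation?**

They do not. CT confirms hemorrhage, and resistance does not establish where the tip is. The filament can pierce the proximal intracranial internal carotid or the proximal anterior cerebral artery. Proximal carotid punctures can make up half or more of cases in freshly euthanized mice, and they occur in live mice at an unknown frequency.

**2. What could go wrong if she captures only bifurcation wall?**

She could label unpunctured tissue as wound edge. It would still yield RNA, so the mistake could pass unnoticed while diluting or hiding the local response to the tear.

**3. Which specimen should she freeze, and how should she use it?**

She should freeze the whole intracranial carotid from the canal onward, including the beginnings of the middle and anterior cerebral arteries. This is the first thing to try, although intact recovery of the tear is not assured. She should section from the proximal end, check the skull-base stump if no hole appears, and capture wound tissue only beside a complete breach.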